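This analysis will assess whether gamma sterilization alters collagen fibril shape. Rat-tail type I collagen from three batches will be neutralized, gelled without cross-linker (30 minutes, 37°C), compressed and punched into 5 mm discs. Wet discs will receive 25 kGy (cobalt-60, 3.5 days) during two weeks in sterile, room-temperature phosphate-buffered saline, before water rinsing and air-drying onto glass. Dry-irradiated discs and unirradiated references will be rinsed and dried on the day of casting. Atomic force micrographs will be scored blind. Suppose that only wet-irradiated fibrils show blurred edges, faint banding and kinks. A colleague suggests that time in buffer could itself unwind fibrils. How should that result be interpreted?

Only the wet-irradiated discs spend two weeks in buffer, since both comparison groups are dried on the day of casting. Storage and wet irradiation are therefore completely confounded. This matters because freshly reconstituted fibrils have few covalent cross-links and are held together mainly by weak interactions. Two weeks in collagen-free saline at room temperature could plausibly loosen their packing, which would also blur edges and weaken banding. Sterility excludes microbial digestion but does not prevent this.

Radiation remains a credible cause, because radicals from irradiated water attack collagen and could explain why dry discs escape. However, both explanations predict the same pattern, and neither blind scoring nor three batches can separate them.

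The result will be read as damage from storage and wet irradiation combined. Unirradiated discs from each batch will be added, held in the same buffer for two weeks at matched temperatures, and dried alongside the irradiated ones. If they stay sharply banded, radiation is implicated. If they look equally damaged, storage is sufficient. Only damage beyond theirs will be attributed to gamma sterilization.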